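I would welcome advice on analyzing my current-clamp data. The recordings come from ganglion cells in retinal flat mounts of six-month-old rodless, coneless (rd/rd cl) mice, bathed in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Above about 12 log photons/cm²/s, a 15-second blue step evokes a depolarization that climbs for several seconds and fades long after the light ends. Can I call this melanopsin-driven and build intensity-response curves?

Traces like these arise when melanopsin activates a slow signaling cascade that opens cation channels and shuts down gradually. Your threshold and time course fit that origin.

When cones are present, your three drugs can let some of their signal through OFF bipolar cells, causing a sustained hyperpolarization and an offset burst. One then adds 1 μM ACET to block GluK1 kainate receptors. That leak is not found consistently across labs, so check voltage with and without ACET in any sighted controls you add later. Your mice have no rods or cones to drive it, so proceed with the data you have.

1. Confirm each animal's genotype in the colony records.
2. For each step, average the lower voltage envelope from seconds 10 to 15 and subtract the dark baseline.
3. Plot that amplitude against log intensity for each cell, and report rise and recovery times.
4. Describe the responses as melanopsin-driven.

To distinguish a cell's own photosensitivity from a signal relayed through gap junctions, follow up with melanopsin staining and tracer coupling.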